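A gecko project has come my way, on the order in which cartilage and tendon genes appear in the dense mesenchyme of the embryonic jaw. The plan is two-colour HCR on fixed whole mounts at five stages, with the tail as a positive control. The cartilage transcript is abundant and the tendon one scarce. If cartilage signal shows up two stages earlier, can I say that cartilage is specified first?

That claim hangs on not finding something rare in something solid. When little is there to begin with, a modest obstacle can push it below detection. Kidney stones with few live microbes can culture negative after a quick grind, probably because the organisms never leave the fragments.

My obstacle would keep probes out instead of holding cells in, but the scarce target would again suffer most, and I'd credit cartilage with a lead it may not have. Mouse jaw whole mounts miss early tendon expression, probably through poor access. I don't know that gecko jaws do.

I'll therefore base both onsets on fresh-frozen sections, since a glowing tail or more probe can't confirm an empty jaw. I'll freeze heads unfixed, cut serially at 12–20 µm, and fix on the slide for 15 minutes. If the lag is an artefact, tendon signal should exceed no-probe controls at those two supposedly blank stages.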